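Between pH 7.4 and 5, the usual hydrolysis rule promises a 250-fold slowdown. Polymers of dimethylaminoethyl acrylate fall far short, probably because their amino groups alter the local environment, so they degrade well before the predicted date.

Similarly, a rule for pure poly(lactic acid) says that low temperatures produce disordered crystals. With polyethylene glycol added, ordered ones grow instead, and the wrong reference heat overstates crystallinity. Each rule projects its home material onto a stranger.

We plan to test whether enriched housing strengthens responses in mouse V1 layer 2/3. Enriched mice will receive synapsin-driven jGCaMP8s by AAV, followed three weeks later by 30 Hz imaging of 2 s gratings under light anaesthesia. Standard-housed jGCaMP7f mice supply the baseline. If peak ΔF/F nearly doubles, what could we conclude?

The baseline is another such projection, with jGCaMP7f as the home material. It predicts too little for jGCaMP8s, so housing would receive credit for the indicator's contribution.

Under these conditions, jGCaMP8s gives about 1.9 times the jGCaMP7f peak, jGCaMP8m 0.85 times and jGCaMP8f 0.4 times. All three have larger single-spike responses, but 30 Hz misses fast peaks, and rapid decay probably limits build-up. A baseline of 90% thus becomes about 170% with no enrichment effect at all.

A doubling would therefore not demonstrate enhancement. Compare per-animal scores with standard-housed jGCaMP8s mice, matching stimulus, frame rate and analysis.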